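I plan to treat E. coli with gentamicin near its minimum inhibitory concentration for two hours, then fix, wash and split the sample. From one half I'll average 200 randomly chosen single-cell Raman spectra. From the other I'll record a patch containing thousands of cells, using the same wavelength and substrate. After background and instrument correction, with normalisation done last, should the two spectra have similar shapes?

Best answer: Many would worry about the drug continuing to act between measurements, but fixation stops the cells responding. More interesting is that you are pooling individuals that differ, which mutes any change they don't all share. Perception researchers can similarly blur reduced ownership of a rubber hand by averaging it with touch ratings that barely move.

Your cells may well shift in opposite directions, with others unchanged, leaving a mean that looks nearly untreated. A susceptibility call would suffer, and would need control subtraction, nonlinear classification of single cells and a vote.

But you are asking only whether two pooled measurements agree. The patch adds up light from many cells, and your computer adds up spectra from the same population. Whatever cancels in one also cancels in the other. Expect similar shapes, within sampling and measurement noise. Take the ordinary average, normalise both spectra and overlay them.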